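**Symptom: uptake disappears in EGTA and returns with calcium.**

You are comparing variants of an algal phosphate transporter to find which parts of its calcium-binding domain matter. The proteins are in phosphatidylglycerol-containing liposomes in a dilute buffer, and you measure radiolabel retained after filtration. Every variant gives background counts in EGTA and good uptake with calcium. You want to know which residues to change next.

**Likely cause**

The switch may lie in the membrane. Anionic headgroups need counter-charges, and in dilute buffer a chelator can remove enough to abolish uptake. Calcium then revives every variant, whatever its sensor does. Further mutations will not resolve this until magnesium is present in both conditions.

**Remedy**

1. Clean the buffers with Chelex (3 g/L) before any magnesium goes in. Use ICP-MS to check leftover calcium if you can.
2. Incubate the protein for 30 minutes with EGTA and EDTA, each at 50 mM. Desalt into 5 mM EGTA. Leave out EDTA from here on, since it captures magnesium.
3. Make fresh liposomes in 5 mM EGTA and about 3 mM ultrapure MgCl₂. Include magnesium in column and wash buffers.
4. **Provide about 1.5 mM free Mg²⁺ with and without calcium.** Start from 20 mM HEPES, pH 7.4, and 5 mM EGTA. In the calcium-free mix, add the free amount plus the bound amount, which is total EGTA × free/(Kd + free). Choose the apparent Kd for your temperature, pH and ionic strength.
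5. In the calcium mix, use about 6 mM CaCl₂ for 1 mM free. Nearly all magnesium is now unbound, so add about 1.5 mM. Correct the pH.

**Confirming the fix**

6. **Assay the bare transport domain in both mixes.** Stimulation resembling the wild type's does not originate in the sensor. If it still needs calcium to work, titrate magnesium to a plateau.
7. Assay a folded variant whose calcium ligands are changed to alanine. Full activity suggests that neither magnesium nor contaminating calcium is activating through that site.
8. Compare initial rates per mole actually incorporated. Accept regulation only when the wild type responds and both controls do not.

**Cautions**

This advice rests on one carrier at low ionic strength, so confirm membrane damage with a leakage assay if it matters. Salt or neutral lipids might help, but verify that using the bare domain. Magnesium is not an inert substitute if it forms part of the substrate.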